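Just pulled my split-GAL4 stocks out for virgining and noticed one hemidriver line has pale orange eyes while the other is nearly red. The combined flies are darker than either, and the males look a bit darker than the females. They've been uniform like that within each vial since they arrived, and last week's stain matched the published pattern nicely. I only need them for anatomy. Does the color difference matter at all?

It doesn't matter, and what you describe is just how these stocks normally look. The eye color comes from the mini-white marker carried with each hemidriver, and all three observations follow from it:

- The two lines differ because mini-white is sensitive to its surroundings. Split-GAL4 halves usually sit at different landing sites, often attP40 and attP2, and the neighboring enhancer fragment can affect the shade too.
- The combined flies are darker because they carry both markers and the pigment adds up.
- Males are often darker because mini-white retains some of the white gene's dosage compensation, even on an autosome.

Eye shade isn't a useful measure of how strongly a hemidriver is expressed in the brain, so the pale line isn't a weaker or failing one. Your stain is the test that counts, and it matched the published pattern. With uniform color in each vial as well, there's no reason to genotype or rebuild anything.

Go ahead and collect your virgins as usual, clearing the vials and collecting within about eight hours at 25°C or sixteen at 18°C. Eyes darken over the first few days of adult life, so newly eclosed flies from the orange line may look very pale. If either stock carries a balancer, choose progeny by its markers, such as Curly or Stubble. Color gets hard to read once a reporter adds yet another mini-white, and it's useless if the reporter stock has a wild-type white gene.

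It's worth writing the usual shade on each stock label, because that gives you a free contamination check at every flip. I'd only look into it if white-eyed flies appeared, a previously uniform stock became mixed among flies of the same age and sex (beyond the difference between balanced flies and homozygotes), or the staining pattern changed. In that case, go back to a backup vial or reorder the line. Keeping a second copy at 18°C makes that easy.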